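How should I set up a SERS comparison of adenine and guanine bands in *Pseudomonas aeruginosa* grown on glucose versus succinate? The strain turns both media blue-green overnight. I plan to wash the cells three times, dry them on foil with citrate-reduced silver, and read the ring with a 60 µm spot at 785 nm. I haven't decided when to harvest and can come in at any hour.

People often fret about patchy dried drops, but your wide spot averages over that. Look instead at the order of operations, in which a step that kills cells follows the one that cleans them. Whatever was inside can then probably reach the sensor, and the appearance of the culture won't tell you what that is.

In your case, drying may free pyocyanin to compete with nucleobases for silver. If one carbon source leaves cells holding more pigment at harvest, its purine bands could look weaker, and you would report a purine difference that isn't there.

Don't pick a time just because the broth hasn't coloured much. Washed cells of a producing strain can give mainly pyocyanin at around 6 hours, apparently released by drying, yet almost none at 3 hours or in blue-green 24-hour cultures. That timing must be re-established in each of your media. Start both at optical density 0.15, sample early exponential, late exponential and stationary phases, and adjust every harvest to 0.3. Compare the spectra with pyocyanin and nucleobase standards, in triplicate on three days. Then harvest at a phase where nucleobases reproducibly dominate on both carbon sources.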